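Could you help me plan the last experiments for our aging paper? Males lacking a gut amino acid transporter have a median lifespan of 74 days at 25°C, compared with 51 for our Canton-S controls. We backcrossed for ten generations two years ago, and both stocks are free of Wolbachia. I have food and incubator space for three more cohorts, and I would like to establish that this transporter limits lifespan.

Start with that 51-day control. Healthy wild types can reach 70–90 days, depending on diet, sex, and background, so your mutant may simply be normal. Nora virus spreads through feces and often persists unnoticed in one stock, whatever its pedigree. A control that loses a fraction f of its life gives an unaffected mutant an apparent gain of f/(1−f). Losing about 30% would explain your result, and more cohorts would just reproduce it.

Set aside at least two generations for preparation.

1. Screen every stock by RT-qPCR for Nora and, ideally, Drosophila A, C, and sigma viruses. Include a positive control and a host reference gene. Use flies at least three weeks old, because younger ones can have low titres.
2. If anything is positive, treat all lines alike. Soak embryos in 3% bleach for three minutes, then rinse twice in distilled water for one minute each. Do this even if both stocks are infected, since the cost may depend on genotype. Agents inside the egg, including sigma, will remain.
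3. Restore bacteria through fresh food or cultured commensals. Never use feces or spent food from untested flies, including your Canton-S.
4. Retest descendants before collecting males. Flip clean stocks separately and test aged flies from every cohort, because routine handling appears to bring infection back.
5. Run three independent cohorts with a second wild-type strain alongside. Note any abdominal bloating before death, which is a nonspecific warning.
6. Compare cohort medians by ANOVA with multiple-comparison correction. Counting each fly as independent can turn vial effects into genotype effects.

If the gap holds, move to rescue or an independent allele. If Canton-S catches up, your original result does not show that the transporter limits lifespan. Recovery would implicate something removable without identifying it. Evidence for large Nora effects is limited and correlational, so let your own repeat decide.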